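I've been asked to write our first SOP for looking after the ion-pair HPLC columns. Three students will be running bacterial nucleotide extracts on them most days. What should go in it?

Build it around a daily checklist. Dedicate each column to one ion-pair reagent, fit a guard, and state its pH and pressure limits. Require fresh, 0.2 µm filtered buffer and deproteinised, neutralised, spun extracts.

At startup, equilibrate for at least 20 column volumes, longer when new, then run a blank and nucleotide standard. Log user, injection count, pressure, retention and tailing against a reference trace.

At shutdown, flush with 20 volumes of 10% methanol before any high organic, which precipitates phosphate. For longer breaks, store capped in 50 to 70% methanol.

If you measure ppGpp, check its standard every ten injections. It can split and read low while ATP looks fine, probably from accumulated metals. On columns tolerating pH 8, flush with 20 to 30 mL of 50 mM EDTA, pH 8.0, initially every 20 to 25 injections. Rinse with 5% acetonitrile before and after (EDTA precipitates in high organic), then re-equilibrate.

Give clear action limits, such as pressure up 20%, retention shifted 5% or tailing above 2. The response is fresh buffer, a new guard, the EDTA wash for poor peak shape, then the manufacturer's cleaning procedure. Retire columns that still fail, and keep a conditioned spare.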